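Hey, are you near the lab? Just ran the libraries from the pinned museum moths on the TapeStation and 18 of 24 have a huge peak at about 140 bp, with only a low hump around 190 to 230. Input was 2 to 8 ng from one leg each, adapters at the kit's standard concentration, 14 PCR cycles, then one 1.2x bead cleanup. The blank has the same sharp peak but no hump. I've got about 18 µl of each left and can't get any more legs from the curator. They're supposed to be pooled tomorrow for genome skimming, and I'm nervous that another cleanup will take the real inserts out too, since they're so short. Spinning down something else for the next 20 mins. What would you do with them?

I'd pool the affected libraries and size select the pool on a gel, using only half of each. The 140 bp peak is almost certainly adapter dimer from too much adapter for that input. The hump is absent from the blank and fits inserts of roughly 50 to 90 bp, so these look rescuable. Don't sequence them as they are, because dimers cluster preferentially and would eat much of the run.

While you're spinning, get the TapeStation molarity for about 170 to 300 bp and pool on that, since Qubit counts dimer too. Take up to 9 µl each, grouping strong and weak libraries separately, and leave the six good ones out until final pooling.

Use a 3% Pippin cassette if you have one, collecting about 165 to 350 bp. Otherwise, run 6 to 8% native PAGE, or 3 to 4% agarose slowly, and cut the same range under blue light. PAGE separates best and can elute overnight. Recheck on the TapeStation, aiming for under about 1% dimer. If yield is low, add 4 to 6 cycles with P5/P7 primers, but only once the dimer is gone.

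If a gel isn't possible, bring the pool to 50 µl or more and do one or two 1.1 to 1.2x bead cleanups, checking between rounds and keeping the supernatants. You'll lose some library and probably retain some dimer, but the usual 0.8x would take most of your inserts. If it's still dirty tomorrow, ask for a later slot, as these are irreplaceable.

Include a little of the blank before size selection as a contamination check, and next time dilute the adapters about tenfold.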